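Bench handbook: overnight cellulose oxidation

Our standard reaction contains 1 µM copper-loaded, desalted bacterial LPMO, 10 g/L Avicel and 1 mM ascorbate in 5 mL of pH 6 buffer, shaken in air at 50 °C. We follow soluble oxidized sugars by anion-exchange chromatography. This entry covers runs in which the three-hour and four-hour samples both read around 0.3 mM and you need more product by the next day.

1. Divide product by starting ascorbate. Each cleavage costs about one ascorbate, so a ratio near one suggests exhaustion. At 0.3, some may remain, although side reactions and oxidized sites on the solid go uncounted.
2. Hold off adding ascorbate. The enzyme can fail first, leaving usable reductant even after four warm, aerated hours. Another dose can lower the yield from fresh enzyme, probably through peroxide damage.
3. Split the suspension five ways to separate the causes: no addition, enzyme, ascorbate, enzyme plus ascorbate, and Avicel plus ascorbate. Use the original doses.
4. Incubate for about 20 hours, filter, and digest with endoglucanase, which simplifies the products to oxidized dimers and trimers for quantification.
5. Correct for dilution and subtract the control to isolate new product. If enzyme alone restarts production and the enzyme-free additions do not, inactivation caused the stall.
6. In that case, rescue such runs with 1 µM enzyme alone. Include ascorbate only if the combination did better, since the penalty varies between enzymes and few have been examined.
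7. Retest before further rounds, because the reductant eventually runs out.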